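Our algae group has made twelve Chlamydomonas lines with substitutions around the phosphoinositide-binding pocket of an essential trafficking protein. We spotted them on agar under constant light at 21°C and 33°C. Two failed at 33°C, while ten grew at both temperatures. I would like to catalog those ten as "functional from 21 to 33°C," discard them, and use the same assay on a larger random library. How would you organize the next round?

Hold on to the ten lines, because you have measured two points and your label claims a whole range. Heat can change lipid levels in ways that might prop up a damaged pocket. Certain yeast pocket mutants grow at 37°C despite failing at 35°C, with increased PI(4,5)P2 as the suspected reason. That rests on a handful of alleles and may not carry over to algae, but it is cheap to check.

First, respot all twelve with the parent at, say, 21, 27, 31, and 33°C. Match the lighting and measure temperature at the plates, since lamps add heat. Repeat any case in which growth returns on a warmer plate, and assign each conditional line the temperature where it does worst.

Second, list growth separately for each temperature in the catalog. For now, mark the temperature sensitivity of the ten as unresolved.

Most importantly, screen the new library at 21, 31, and 33°C from the outset. Save every clone that grows at 21°C and fails under either warmer condition. Introducing 31°C only during confirmation would be too late for clones you had already dropped.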